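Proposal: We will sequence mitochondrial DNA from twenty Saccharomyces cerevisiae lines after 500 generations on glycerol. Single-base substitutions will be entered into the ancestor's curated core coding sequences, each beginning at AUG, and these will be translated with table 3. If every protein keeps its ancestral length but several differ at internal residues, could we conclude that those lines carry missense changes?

Review: Table 3 made me pause, because a code setting can influence where a gene is drawn as well as how it is read. When software is free to choose among starts, a common triplet in the flanking DNA can capture the boundary. MFANNOT does this with AUA under table 3, adding false N-terminal residues, which is why new Saccharomyces annotations should be located with table 4 and translated separately.

That error requires a search for starts, however, and this plan contains none. The boundaries are inherited from curated sequences, and the table only converts codons into residues. Given sound variant calls, the internal differences would indeed be missense changes. Table 3 is the correct code for this yeast, so translate with it as proposed.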